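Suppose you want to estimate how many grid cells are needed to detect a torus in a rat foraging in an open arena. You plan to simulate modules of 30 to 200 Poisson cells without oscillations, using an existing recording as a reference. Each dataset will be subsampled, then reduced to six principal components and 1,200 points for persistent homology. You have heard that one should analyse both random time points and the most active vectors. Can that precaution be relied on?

It reliably exposes a reversal, but does not establish which estimate is right. Random points drastically weaken the recorded torus while strengthening the Poisson one, so either rule alone can misjudge the cells required. At each cell count, score H1 and H2 for recording and simulation using the 15,000 most active vectors and a few equally sized random draws. If conclusions shift beyond the spread across draws, try a full two-rule analysis with about 20 draws and runs, and report both estimates. Include a simulation with shared oscillations, which responds to selection like the recording, before choosing your target cell count.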